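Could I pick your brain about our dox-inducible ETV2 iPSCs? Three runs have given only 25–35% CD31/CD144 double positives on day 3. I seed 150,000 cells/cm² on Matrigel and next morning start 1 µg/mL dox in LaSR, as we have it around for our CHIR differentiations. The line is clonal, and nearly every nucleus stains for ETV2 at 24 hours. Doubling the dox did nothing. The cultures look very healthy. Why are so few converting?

My best bet is the LaSR. It suits CHIR differentiations, but direct ETV2 induction can go poorly in it even when cultures look healthy. Its Advanced DMEM/F12 base contains insulin, which can lower conversion, though that is probably only part of the reason. Your staining and dose test suggest that the switch itself works.

Try three days in plain, insulin-free DMEM/F12 with only 1 µg/mL dox added, feeding daily. Keep your density, plating single cells in mTeSR with 10 µM Y-27632 overnight so they start nearly confluent. Expect to lose some cells, and recover numbers by replating on day 3 onto collagen IV in endothelial medium, where insulin is fine. The best medium varies between labs, so run LaSR alongside and check both purity and yield.

LaSR basal also supplies no VEGF to act on the KDR that ETV2 induces, so include LaSR with 50 ng/mL VEGF-A plus 10–20 ng/mL FGF2. Check that your bottle is the basal version too.

Day 3 may also be a little early, because CD31 often lags behind CD144. Look at your existing plots: a large CD144-positive, CD31-negative population suggests that the cells just need longer, while a distinct double-negative population points to failed conversion. Harvest with Accutase, as trypsin can strip CD144.

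One 12-well plate covers the three media at 100,000, 150,000 and 300,000 cells/cm², and a duplicate lets you run flow on both days 3 and 5. Use spare wells at your current density to stain for ETV2, OCT4 and CD144 on day 3. Colony-like OCT4-positive patches would indicate unconverted cells. If ETV2 has faded despite fresh dox, suspect silencing and try an earlier passage or another clone.

If conversion stays low, give two days of about 6 µM CHIR in LaSR, replate at around 40,000 cells/cm², and then induce with dox, VEGF and FGF2 for two to three days. Mesoderm can respond to ETV2 more uniformly, and you already have the CHIR. If you need cells in the meantime, CD144 beads should recover a usable population from your current cultures.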